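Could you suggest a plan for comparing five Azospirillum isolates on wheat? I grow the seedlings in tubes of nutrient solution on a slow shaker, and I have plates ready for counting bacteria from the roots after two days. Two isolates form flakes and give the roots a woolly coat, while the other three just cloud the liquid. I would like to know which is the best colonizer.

The usual plan is to wash roots clean and plate them, but that woolly coat may be biofilm, and washing it away would penalize your flaking isolates. Give every root just two slow dips, photographing spares before and after. Also move intact colonized seedlings into fresh medium, each beside a sterile seedling, shake gently for 48 hours, and count bacteria on the new root. If the rankings conflict and the photographs show heavy shedding, favor this transfer result. The approach rests on one Bacillus lineage, so your photographs must establish whether it applies to Azospirillum.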